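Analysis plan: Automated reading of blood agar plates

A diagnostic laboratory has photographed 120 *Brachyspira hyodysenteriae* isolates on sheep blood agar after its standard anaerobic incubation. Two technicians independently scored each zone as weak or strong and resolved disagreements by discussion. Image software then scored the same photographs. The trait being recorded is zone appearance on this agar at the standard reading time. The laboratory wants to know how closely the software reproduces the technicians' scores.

A weak plate score can mislead when it is taken to represent an isolate's haemolytic capacity, because some strains become strongly active only in denser cultures. That use calls for supernatant tests at OD600 0.25 and about 0.55. Here, the trait is the appearance of the zone under one stated condition, and the software and technicians judge the same images. Activity in a denser broth could not make either reading wrong. The existing plates are sufficient.

We will cross-tabulate software calls against the technicians' consensus. Overall agreement will be the number of matching calls divided by 120. We will also report agreement separately for plates the technicians scored weak and strong, with 95% confidence intervals, so that the commoner category does not mask errors in the other.

Cohen's kappa will be calculated as (observed agreement − chance agreement)/(1 − chance agreement). Agreement between the technicians before discussion will provide context. Discordant images will be inspected for glare and indistinct zone edges, and conclusions will refer to the stated agar and reading time.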